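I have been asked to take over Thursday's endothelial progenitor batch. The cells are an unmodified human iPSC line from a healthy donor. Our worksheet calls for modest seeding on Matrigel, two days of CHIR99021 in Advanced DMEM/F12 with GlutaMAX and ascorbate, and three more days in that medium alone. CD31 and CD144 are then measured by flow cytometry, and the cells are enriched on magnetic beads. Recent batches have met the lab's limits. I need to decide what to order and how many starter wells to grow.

The Advanced DMEM/F12 makes me pause, because I know of a setting where it performs badly. When doxycycline-induced ETV2 is the only thing converting pluripotent cells, that medium leaves most of them without endothelial markers, and its insulin is probably part of the reason. For that job I would seed to near confluence and induce in plain, insulin-free DMEM/F12, accepting some cell loss.

But this line is unmodified. There is no ETV2 transgene to switch on, and CHIR99021 takes the cells through mesoderm by activating Wnt signalling. The worksheet's medium and density were chosen for that route, during which the cells are meant to multiply. I have no reason to carry the ETV2 conditions over, and doing so could cost me cells.

I will order the usual Advanced DMEM/F12, GlutaMAX and ascorbate, and grow enough starter wells for the written density. I will keep the bead step, since a mixed population is normal for this route, and compare the flow results with our existing limits.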